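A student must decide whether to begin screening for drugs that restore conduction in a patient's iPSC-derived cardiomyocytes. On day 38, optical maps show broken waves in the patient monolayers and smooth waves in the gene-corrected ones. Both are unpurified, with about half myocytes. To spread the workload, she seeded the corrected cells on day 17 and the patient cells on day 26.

Do these maps justify the screen?

They do not yet. Unpurified cells dissociated beyond about day 20 often reconnect poorly, which can imitate disease even when recording ages match.

What should she do first?

She should replate both lines on one day between 12 and 18, age them in place for at least 10 days, and remap on day 38. A persisting defect would support screening.

How firm is the day 20 limit?

The evidence is narrow. She can check each line by replating on days 14, 18 and 24, keeping the mapping age fixed.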